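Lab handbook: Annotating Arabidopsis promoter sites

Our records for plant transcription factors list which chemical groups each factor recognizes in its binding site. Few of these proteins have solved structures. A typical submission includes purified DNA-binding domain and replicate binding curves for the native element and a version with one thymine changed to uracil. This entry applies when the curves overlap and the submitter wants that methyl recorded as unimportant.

1. Hold the annotation, because a uracil complex may rearrange and conceal lost binding energy. How often this happens is unknown.
2. Measure cytosine and 5-methylcytosine versions, each paired with guanine, because RT ln[Kd(C)/Kd(5-methyl-C)] estimates the methyl's contribution independently.
3. Footprint the thymine, uracil and methylcytosine duplexes using DNase I, without protein and at saturation, because differences confined to bound lanes reveal an altered complex.
4. Record "recognition supported" if methylation restores binding with a normal footprint. Record "unlikely" only if neither pair differs, binding stays specific and footprints match.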